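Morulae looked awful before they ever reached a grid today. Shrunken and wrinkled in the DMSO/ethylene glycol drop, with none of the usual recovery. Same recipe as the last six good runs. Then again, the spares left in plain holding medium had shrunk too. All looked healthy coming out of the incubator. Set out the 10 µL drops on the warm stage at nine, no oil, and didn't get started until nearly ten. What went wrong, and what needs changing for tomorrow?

Your drops almost certainly evaporated. Nearly an hour on a warm stage without oil can make 10 µL strongly hypertonic. The shrunken spares are the giveaway, since they never met cryoprotectant, and concentrated salts would also prevent the usual re-expansion in DMSO/ethylene glycol.

Keep the recipe tomorrow and change the setup:

1. Bring solutions to working temperature in capped tubes, and dispense each drop within a minute or two of use.
2. Keep holding drops under equilibrated oil, or use about 500 µL in a lidded four-well dish.
3. Use 50 to 100 µL cryoprotectant drops if your protocol allows, keeping them covered and replacing them for each group.
4. Run one or two morulae first. They should hold their size in holding medium, then shrink and recover on the usual schedule during equilibration.

If they shrink even in freshly dispensed holding medium, suspect the stock and open another bottle. An osmometer should read close to the supplier's specification, typically about 260 to 290 mOsm/kg.

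If you still have today's spares, move them into fresh, equilibrated culture medium now. They may recover and form blastocysts, but I would use unstressed embryos for the grids.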